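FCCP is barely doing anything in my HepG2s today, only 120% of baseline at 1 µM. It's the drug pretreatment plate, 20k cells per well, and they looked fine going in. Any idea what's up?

Check the vehicle wells first. If they respond normally, your drug is probably limiting respiration (low raw baseline) or already uncoupling (high OCR after oligomycin).

If they're flat too, my bet is the FCCP dose or stock. Confirm the ports emptied, then titrate a fresh aliquot from 0.25 to 2 µM, going higher if serum or BSA is present, since both bind it. A spike that collapses suggests too much, and a small steady rise too little.

Otherwise, check that the medium had 10 mM glucose, 1 mM pyruvate and 2 mM glutamine, and try some wells without oligomycin, which can depress the maximum. If you haven't injected rotenone/antimycin yet, a second FCCP dose may rescue today's plate.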